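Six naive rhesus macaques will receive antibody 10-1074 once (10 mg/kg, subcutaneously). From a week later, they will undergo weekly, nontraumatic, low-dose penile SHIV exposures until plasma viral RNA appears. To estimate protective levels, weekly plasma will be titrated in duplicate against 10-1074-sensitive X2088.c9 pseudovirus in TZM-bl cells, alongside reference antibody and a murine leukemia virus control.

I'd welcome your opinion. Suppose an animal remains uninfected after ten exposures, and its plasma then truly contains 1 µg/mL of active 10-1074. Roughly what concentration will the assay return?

A wrong concentration with clean controls would require something that changes neutralization of X2088.c9 while leaving murine leukemia virus and the reference curve untouched. The animal's own HIV envelope antibodies would fit, since they would be counted as 10-1074. However, ten low-dose exposures without infection supply very little antigen, and neutralization of an unrelated, relatively resistant strain generally takes prolonged infection. This contribution should be negligible.

Antibodies against the human IgG would also escape those controls, and they are fairly common in macaques. They clear or block 10-1074, but the stated 1 µg/mL is what remains active, so those losses are already counted.

The remaining question is sensitivity. The concentration is calculated by multiplying the plasma's 50% neutralizing dilution by the reference IC50. For a highly sensitive virus with an IC50 of roughly 0.003 to 0.01 µg/mL, the titre would be about 1:100 to 1:300. That is comfortably beyond a usual 1:20 starting dilution, and nonspecific plasma inhibition strong enough to matter would show in the control virus.

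The assay should therefore return about 1 µg/mL, with ordinary variation of roughly twofold, or about 0.5 to 2 µg/mL.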